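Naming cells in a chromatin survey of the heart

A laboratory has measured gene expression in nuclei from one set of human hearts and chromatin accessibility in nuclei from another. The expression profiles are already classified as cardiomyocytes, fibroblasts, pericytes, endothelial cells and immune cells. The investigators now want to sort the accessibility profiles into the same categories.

Integrate the datasets without labels, for example with GLUE, then assign each ATAC nucleus the commonest type among its 30 nearest RNA neighbors. Adding an RNA-label cross-entropy loss during integration seems sensible, but separating RNA types does not ensure that ATAC nuclei align with them. It usually brings no improvement, and it tends to reduce GLUE's accuracy even on shared types. Exceptions such as scDML exist, so judge each method separately. Accept added supervision only when mean per-type recall on independently annotated ATAC nuclei from held-out donors improves beyond run-to-run variation.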